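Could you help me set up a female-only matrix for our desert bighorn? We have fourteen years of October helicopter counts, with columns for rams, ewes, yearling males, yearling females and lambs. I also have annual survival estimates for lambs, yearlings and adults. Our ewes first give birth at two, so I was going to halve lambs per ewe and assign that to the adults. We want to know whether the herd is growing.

Divide lambs by ewes plus all yearlings, then count yearling females twice when you apply that ratio. Even with separate columns, observers often call yearlings of either sex ewes, in a share that changes between flights. Only the combined total is unaffected.

1. For each October, calculate R = lambs / (ewes + all yearlings, sexed or not).
2. Model female lambs as 0.5 × R × (A + 2Y), where A and Y are that October's adult and yearling females. The 2 restores the yearling males.
3. With lamb, yearling and adult survivals SL, SY and SA, enter the top row as [R × SL, 0.5 × R × SY, 0.5 × R × SA], using next October's R. The first entry is doubled because those lambs will then be yearlings. They need not breed to belong there.
4. Test it. With 120 ewes, 15 yearlings per sex and 48 lambs, R is 0.32, and 0.32 × 150 returns 48. Adults alone give about 38, a shortfall that can cost a few percentage points of annual growth.

If independent data show that flights encounter unequal yearling sexes, replace 2 with one plus males per female.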